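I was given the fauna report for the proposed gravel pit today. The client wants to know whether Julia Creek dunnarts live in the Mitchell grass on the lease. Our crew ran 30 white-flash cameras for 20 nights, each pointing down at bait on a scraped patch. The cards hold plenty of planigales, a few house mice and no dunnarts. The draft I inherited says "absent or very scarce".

Signing that would treat a likely miss as evidence of scarcity. Planigale pictures tell me the sensors fired, but not whether dunnarts will come to these stations. I need the dunnart's own rate, p, in independent events per working night on occupied ground.

As rough guides, I can expect one detection per 2,000 camera-nights, or one per 200 box-trap-nights. With P = 1 − (1 − p)^n, our 600 nights had about a one-in-four chance of finding residents. Box traps would offer about 95%, or less if the animals are patchy or sparse. I will report P, repeat it with Poisson limits on the count behind the rate, and write "inconclusive".

I will recommend 100 Elliott traps, 50 m apart, baited with peanut butter and bacon for seven nights in the cool, dry season, repeated across sites and sessions. I must ask about rats, since full traps might favour cameras.

These rates rest on thin evidence and other teams' results vary, so I will check them by alternating both methods on an occupied grid nearby.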